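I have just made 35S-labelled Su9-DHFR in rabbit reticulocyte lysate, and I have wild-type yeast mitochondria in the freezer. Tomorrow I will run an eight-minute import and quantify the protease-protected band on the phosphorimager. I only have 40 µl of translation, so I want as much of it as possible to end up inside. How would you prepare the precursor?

Strong presequences such as Su9 can import DHFR better from untreated lysate than after ammonium sulfate precipitation and urea denaturation. The treatment unfolds the passenger, but probably also strips away targeting factors supplied by the lysate, though this explanation is less certain for Su9 than for Oxa1.

Leave your translation as it is. Warm the mitochondria at 30°C for ten minutes with 2 mM each of ATP and NADH, then pipette in undiluted lysate and mix straight away. Switch to urea only if a small parallel test on equal portions gives more protected protein.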